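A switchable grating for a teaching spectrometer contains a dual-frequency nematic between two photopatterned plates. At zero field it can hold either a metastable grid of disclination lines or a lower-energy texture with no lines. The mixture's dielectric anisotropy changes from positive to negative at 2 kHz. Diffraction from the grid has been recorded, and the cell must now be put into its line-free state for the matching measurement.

Break up the lines before standing the director upright. Low-frequency drive alone reorients the bulk, but the grid can partly return at zero field, even after higher voltages. Apply about 8 Vrms and sweep from 6 kHz to 1 kHz over tens of seconds. Near the 2 kHz crossover, strong director fluctuations destabilize the lines. Hold at 1 kHz until the cell is mostly vertical and clear, then switch off. The best sweep speed is unknown, so inspect the relaxed grating without polarizers over several cycles, and sweep more slowly if grid patches remain.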